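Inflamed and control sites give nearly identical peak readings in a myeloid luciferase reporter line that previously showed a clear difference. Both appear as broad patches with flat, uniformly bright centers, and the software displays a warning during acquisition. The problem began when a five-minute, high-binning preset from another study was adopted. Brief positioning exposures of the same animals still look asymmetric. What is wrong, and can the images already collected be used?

The camera is almost certainly saturating. A five-minute exposure with high binning collects more light per pixel than the detector can record, so both sites are clipped at the same ceiling. That explains the flat centers, matching peaks and warning, while the asymmetry in the brief exposures suggests that the biological difference is still there.

To confirm it, open an original file, switch the units from radiance to raw counts, and draw a line profile through each site. A plateau near the detector limit, about 65,535 on a 16-bit camera, settles the matter. Check every image this way, because baseline or late time points may have stayed within range.

Saturated regions cannot be used quantitatively. Their peak and total flux are only lower bounds, and changing the color scale, converting to radiance or measuring just the rims will not recover the missing light. They still show roughly where the signal was, and unsaturated regions in the same image remain usable if they are well clear of spillover. Avoid analyzing only the animals that escaped saturation, since that selects the weakest responses.

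The positioning exposures may rescue the experiment. If they were saved as raw luminescence data, are unsaturated and have at least several hundred peak counts at both sites, measure total flux from those. Comparisons between animals require similar timing after luciferin. Inflamed-to-control ratios within an animal are more forgiving, but treat them as provisional if the signal was still rising.

For the next session, return to the previous settings or use autoexposure. If setting it manually, start at 10 to 30 seconds with medium binning and aim for peaks of a few thousand to 40,000 counts. If it still saturates, shorten the exposure, reduce binning or close the aperture. Report calibrated flux in photons per second, which allows comparison across settings. Reimage any animals still on study, and save a bracket of 1, 10 and 60 seconds as your own preset so that an unexpectedly bright day still yields usable data.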